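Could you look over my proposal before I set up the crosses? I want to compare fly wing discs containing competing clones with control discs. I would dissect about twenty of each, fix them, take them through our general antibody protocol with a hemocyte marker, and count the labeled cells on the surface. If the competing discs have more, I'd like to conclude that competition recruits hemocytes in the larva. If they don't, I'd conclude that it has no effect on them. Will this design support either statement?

It won't support either as written, because you would count only the cells that survive your staining washes. Hemocyte numbers on unwashed fixed discs vary widely. Three or four gentle washes strip most from wildtype discs while competing discs keep more, and continued washing depletes those as well. A short fixation followed by many vigorous washes can leave both nearly bare. Labs differ in what they find, so establish the pattern at your own bench.

1. Cross in a fluorescent hemocyte reporter. Antibody staining adds washes and hides the starting count.
2. Fix both groups in the same session for 30 minutes at room temperature, using 4% paraformaldehyde and 0.05 M EGTA in PBS.
3. Divide each group into four sets. Leave one unwashed, give two of them four and ten gentle washes respectively, and give the last four vigorous washes. Each wash is 10 minutes in PBS with 0.1% Tween-20. Follow this recipe before trying variations.
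4. Count hemocytes per disc, and divide the competing mean by the control mean for each treatment.
5. Compare those ratios. A rise with gentle washing supports unequal retention, which you should confirm on fresh discs. A steady ratio means washing isn't creating the contrast. A gap that vanishes only with vigorous washing points to force. If there is no gap anywhere, although competing clones are present, the effect doesn't reproduce in your setup.
6. Choose one fixation and wash schedule for the main experiment, and include unwashed discs throughout.

Hemocytes on competing discs probably spread and hold on more tightly, but those discs might also start with more cells or shelter them in folds. A washed count therefore isn't a direct measure of recruitment in the larva. If the gap holds, write that competing discs retain more hemocytes after fixation and washing, and show both sets of counts.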